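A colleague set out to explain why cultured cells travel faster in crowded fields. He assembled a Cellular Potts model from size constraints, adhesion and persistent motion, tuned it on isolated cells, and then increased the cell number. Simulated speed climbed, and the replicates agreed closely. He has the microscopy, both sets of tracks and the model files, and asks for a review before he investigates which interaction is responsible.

Most people would begin by switching off adhesion or weakening propulsion. That is premature, because the climb may come from cells fragmenting and passing through each other. Size constraints permit this, and replicates simply repeat it. I recommend the following sequence.

1. Inspect dense simulations with each cell in its own colour. Count connected components per cell, allowing for periodic boundaries, and graph the fragmented fraction against density.
2. Repeat the entire series with connectivity enforced, leaving everything else alone. In Morpheus, add ConnectivityConstraint. This step matters most, since it can reverse the slope.
3. Confirm that isolated cells still move realistically, because the constraint rejects some updates. Recalibrate if needed. The artefact's size and range are unsettled, so cover plausible propulsion strengths and contact energies.
4. Treat a speed gain that disappears with the fragments as an artefact. If it survives, remove adhesion, any alignment and other terms in turn.
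5. Compare with experiment at the density actually observed in each field. Discard equilibration, and measure speed over intervals long enough to suppress lattice jitter, such as 50 Monte Carlo steps.
6. Calculate C(τ) = ⟨e(t)·e(t+τ)⟩, where e is the unit direction of movement and τ is the lag. Leave out lag zero, fit φ·exp(−τ/τp) with amplitude φ, and inspect the fit. Compare how speed and persistence time τp depend on density in both datasets. Be suspicious if simulated speed rises while τp does not.
7. Compare clustering and neighbour alignment, giving little weight to local streams, which unsuccessful models also form.
8. If intact cells fail to match, choose additions from the microscopy. Pseudopods that pull the cell and adhere at their tips can raise both speed and persistence, although support is qualitative, limited to one cluster-forming line, and does not extend to clusters loosening at high density.

A model that passes shows a sufficient mechanism. Excluding soluble signals still requires experiments.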